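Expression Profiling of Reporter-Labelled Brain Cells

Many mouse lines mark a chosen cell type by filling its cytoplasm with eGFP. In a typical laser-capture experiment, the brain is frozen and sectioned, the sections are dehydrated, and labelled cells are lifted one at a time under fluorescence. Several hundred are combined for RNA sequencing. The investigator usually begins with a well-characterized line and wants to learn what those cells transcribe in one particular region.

A quick test on fresh-frozen sections usually shows faint cells and invites the wrong conclusion that eGFP must be fixed in place. Even moderate aldehyde fixation lowers the amount and integrity of recoverable RNA, and bright reporters can remain visible without it.

The remedy is to introduce sucrose before freezing. The mouse receives a 20 ml perfusion of phosphate-buffered saline (PBS) and another 20 ml containing 20% sucrose. Its unfixed brain then rests overnight in refrigerated 30% sucrose in PBS. Despite this delay, RNA integrity numbers can exceed 8.

The brain is frozen in isopentane at −40 °C and sectioned at 8 µm. Slides pass from the freezer through one-minute ethanol baths (70%, 95%, 100%, 100%), two five-minute xylene baths and at least an hour under vacuum. Capture follows within three hours, under controlled humidity.

Sucrose may restrict freezing damage and eGFP leakage, although this is unproven. Because support is limited to one laboratory's CX3CR1-eGFP mice, each new reporter needs a dried test slide, inspected for labelled cells and then assayed for RNA integrity.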